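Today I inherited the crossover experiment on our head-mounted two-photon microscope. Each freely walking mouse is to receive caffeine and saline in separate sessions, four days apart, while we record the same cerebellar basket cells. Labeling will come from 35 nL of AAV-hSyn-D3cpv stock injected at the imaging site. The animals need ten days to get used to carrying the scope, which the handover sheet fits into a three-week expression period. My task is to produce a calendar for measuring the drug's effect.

The ten days of training have to come before the virus. A portable microscope still looks at the same vulnerable cells, which are bright by days 3–4 and may be usable only to around day 6, or day 12 with mannitol. After three weeks I might have nothing to record. Even a smaller overrun would compare healthier cells in one session with failing cells in the next.

I will start by fixing the end date. With injection as day 0, the cautious limit is day 5 untreated, or day 10 if I give 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes beforehand.

The last possible start is deadline − (sessions − 1) × spacing. My two sessions give 5 − 4 = day 1 without mannitol, which is impossible, and 10 − 4 = day 6 with it. I will use mannitol and record on days 5 and 9.

That means implanting the headplate in an earlier operation, then completing handling, dummy-scope training and saline injection habituation. After the virus, I will fit the window at 24 hours, since the mannitol estimate may not hold for same-day implantation. I will allow about three days of recovery and map cells on day 4 if the mice are well.

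Support for these dates is limited, so a pilot with our batch and dose comes before the cohort. Stacks of the same cells every two to three days from day 3 will show when axons bead, somata swell or cells vanish. I will move my end date to two to three days before that.

In the experiment itself, half the mice will get caffeine first. I will take stacks on days 5, 9 and 12 and flag any recording closely followed by damage, however normal its baseline calcium looked. I will also examine untouched fields, where damage would point away from the illumination.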